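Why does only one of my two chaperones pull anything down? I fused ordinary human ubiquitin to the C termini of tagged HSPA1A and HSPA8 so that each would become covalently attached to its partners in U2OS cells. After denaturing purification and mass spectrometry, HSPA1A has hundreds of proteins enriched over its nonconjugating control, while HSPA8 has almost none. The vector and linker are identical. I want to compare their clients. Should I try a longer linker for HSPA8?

Change ubiquitin's lysine 48 to arginine (K48R) before touching the linker. HSPA8 is HSC70, and wild-type ubiquitin can erase essentially its whole partner list while sparing HSP70, your HSPA1A. Lysine 48 probably seeds chains that send the bait and its catch to the proteasome, where HSC70 already helps deliver clients. Success with one paralog therefore does not validate the vector for the other.

Remake both baits with K48R, including the one that works, or a difference between ubiquitins could pass for client preference. Make matching controls lacking the last two glycines (ΔGG), plus a ubiquitin-only control. Check by blot that only the active baits form ladders, then purify about twelve active and twelve ΔGG samples per bait. Call hits at a 5% false discovery rate and remove those found with ubiquitin alone. HOP, HIP and HSP90 should appear.

The degradation explanation is inferred, and the evidence comes from one cell line. You could compare both variants' ladders with and without brief proteasome inhibition, although that diagnostic is untested.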